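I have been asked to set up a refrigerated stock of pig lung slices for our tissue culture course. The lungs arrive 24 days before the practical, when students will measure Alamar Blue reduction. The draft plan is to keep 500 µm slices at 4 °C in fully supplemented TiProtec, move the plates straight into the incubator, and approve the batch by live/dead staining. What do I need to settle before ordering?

I need to question the iron chelators, deferoxamine and LK 614. In human lung slices warmed in their storage solution, they can cut metabolism roughly twofold at three weeks and fivefold at four. Staining would miss that, because membranes stay intact.

The evidence is limited and may not transfer to pigs, so I'll pilot both formulations within each animal. After 24 days, I'll rewarm punches in their solution for three hours at 37 °C, run Alamar Blue, and choose whichever retains more of its blank-corrected fresh signal.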